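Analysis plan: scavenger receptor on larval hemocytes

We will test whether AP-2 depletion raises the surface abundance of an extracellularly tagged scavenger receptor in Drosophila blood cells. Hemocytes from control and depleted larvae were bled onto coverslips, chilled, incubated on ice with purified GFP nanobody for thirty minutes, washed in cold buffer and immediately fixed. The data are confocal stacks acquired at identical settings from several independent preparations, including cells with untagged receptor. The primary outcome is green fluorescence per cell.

Brightness can misrepresent surface abundance when nanobody is continuously present in a living animal, because labeled receptor accumulates inside cells and an endocytic block removes that contribution. Here the cells first met the nanobody on ice, where endocytosis is effectively halted, and were washed and fixed without rewarming. No labeled internal pool could build up, so we will interpret intensity as surface receptor.

We will outline cells with genotype concealed, exclude damaged cells by criteria set in advance, and confirm that images are unsaturated. For each cell, we will sum green intensity through the stack and subtract local background. We will then subtract the mean signal of untagged cells from the same session. Cell area will also be reported, so that a change in size is not mistaken for a change in density.

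Each independent preparation will contribute one mean per genotype. We will compare log-transformed means, with staining session as a blocking factor, and report the fold change with its 95% confidence interval. Brighter depleted cells will be taken to carry more surface receptor.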